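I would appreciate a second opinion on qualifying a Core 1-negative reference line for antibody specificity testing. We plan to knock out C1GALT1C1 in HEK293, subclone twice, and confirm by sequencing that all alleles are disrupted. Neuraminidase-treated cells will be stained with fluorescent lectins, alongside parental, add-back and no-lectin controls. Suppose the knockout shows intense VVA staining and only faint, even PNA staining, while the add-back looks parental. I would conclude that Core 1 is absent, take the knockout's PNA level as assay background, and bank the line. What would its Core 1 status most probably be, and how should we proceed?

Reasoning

Could the faint PNA signal come from surviving parental cells? I doubt it. Two rounds of subcloning and sequencing make that unlikely, and contaminants would form a bright minority. Could sialic acid be hiding Core 1? Neuraminidase addresses that, and bright parental staining would show that it worked. The add-back ties the phenotype to the intended gene.

Does intense VVA prove that Core 1 is gone? No. It shows abundant Tn, which can coexist with a little extended glycan.

What has actually been removed? C1GALT1C1 encodes Cosmc, the chaperone for the Core 1 synthase. The enzyme's own gene, C1GALT1, remains intact. Without Cosmc, most of the enzyme misfolds and is degraded. Must every molecule fail? I see no reason to assume so. A small fraction folding unaided would make a little Core 1 in every cell. That would give faint, even PNA staining.

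Can the planned controls tell this from background? They cannot. The no-lectin sample measures autofluorescence, and the parental and add-back cells are both positive. None shows PNA binding to a cell that truly lacks Core 1. PNA might bind weakly to other galactose exposed by neuraminidase. But calling the signal background assumes the very thing being tested.

Would a trace matter? For this purpose it would. A sensitive, specific antibody could bind residual Core 1 and be wrongly rejected as cross-reactive.

My reading is that Core 1 is greatly reduced but probably still present at a low level. I am only moderately sure of that residue, but confident that absence has not been shown. I would knock out C1GALT1 itself and stain both lines side by side after neuraminidase. If PNA falls further, bank the C1GALT1 knockout as your negative reference. If they match, your background reading is supported and the Cosmc line can be banked.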